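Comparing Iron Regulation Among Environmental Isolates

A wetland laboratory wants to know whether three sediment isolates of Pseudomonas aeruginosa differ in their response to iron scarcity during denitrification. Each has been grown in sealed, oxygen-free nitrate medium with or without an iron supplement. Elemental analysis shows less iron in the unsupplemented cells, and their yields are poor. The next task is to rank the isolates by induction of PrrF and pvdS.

Neither poor yield nor low cellular iron establishes that an anaerobic culture is mounting a starvation response. Nitrate-respiring cells denied iron hardly divide and leave these transcripts near baseline, so the ranking could largely reflect noise. Strong induction is better obtained by supplying iron and restricting access to it with the Fe(II)-binding protein calprotectin.

Prepare metal-replete medium containing 10 mM nitrate, 5 µM Fe(II) and the 1 mM calcium needed for tight binding. Start each isolate at OD600 0.05 from a replete preculture, with 0, 10 or 20 µM calprotectin in matched buffer volumes. Incubate anaerobically at 37°C for about 8 hours, plating at the start and end. Select the lowest dose that induces PrrF while viable counts increase, confirm that feoB and phuR also rise, and compare each isolate with its own buffer control.

This pilot is essential, since the evidence rests mainly on one strain and laboratories report mixed outcomes. Calprotectin also withholds zinc, manganese and nickel, so measure znuA and mntH2 before attributing differences to iron.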